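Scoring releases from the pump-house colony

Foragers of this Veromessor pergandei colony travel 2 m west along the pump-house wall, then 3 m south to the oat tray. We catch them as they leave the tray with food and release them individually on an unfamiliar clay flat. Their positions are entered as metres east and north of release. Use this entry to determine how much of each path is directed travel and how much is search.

The route has a corner, so the homeward trip runs north and then east. A released ant's first sharp turn may be that eastward switch, which can occur without trail odour or known landmarks. Ending the analysis there could discard directed travel.

1. Survey both legs' inbound bearings, lengths and widths. Assign tolerances of ±arctan(half-width/length), because a broad column permits several headings. Relative to release, plot the fictive corner at (0, 3) and nest at (2, 3).

2. Follow each ant for five minutes, since the deciding evidence comes after the turn. If a record ends at the turn, enter "reorientation, function unknown".

3. Start a new segment at each turn above 60° sustained for 20 cm or more, which excludes wobbles. Take headings from each segment's start so that earlier travel cannot bias them.

4. Apply a Rayleigh test to each segment in order: Z = nr², for n ants with mean resultant length r. This is the key check, because shared direction argues against search. Uniformity is compatible with search but says little when ants are few.

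5. Compare each directed segment's 95% confidence interval for mean heading with both legs and the corner, nest and release bearings. Eastward second segments support retracing, and those aimed at release suggest backtracking. Log unmatched directions as unexplained. Never reject retracing because the run was short, as switches here could come after only about 1.2–2.4 m.

6. Calculate atan2(2 − x, 3 − y) at each turning point (x, y), and compare it with the observed heading by a paired circular test. This distinguishes aiming at the nest from following the wall's bearing.

7. To establish the trigger, pretreat two groups. Give tray ants 20 seconds at the corner, supplying cues alone, or two walks along the outer leg's first half, supplying distance alone. Switching confined to the walkers implicates path integration.

8. Repeat these checks for any new colony, because the supporting evidence is limited.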